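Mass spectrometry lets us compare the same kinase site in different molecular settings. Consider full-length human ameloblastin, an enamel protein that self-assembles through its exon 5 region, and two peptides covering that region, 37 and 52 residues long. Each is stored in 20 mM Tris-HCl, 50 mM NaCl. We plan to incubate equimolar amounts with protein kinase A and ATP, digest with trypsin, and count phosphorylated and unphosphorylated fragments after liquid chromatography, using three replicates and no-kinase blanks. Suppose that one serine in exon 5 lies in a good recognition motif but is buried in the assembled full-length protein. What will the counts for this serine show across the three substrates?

My first concern is that the peptides carry the very region that drives assembly, so they might hide the serine too. To erase the contrast, though, they would have to stay almost entirely sequestered throughout the incubation. I'd assume roughly 10 µM substrate. At that dilution, a 4–6 kDa fragment lacking the rest of the protein's contacts seems likely to leave a substantial free or exchanging pool. Even if half were locked away, the remainder would give abundant phosphopeptide.

Next I compare the rates. With a rough 50 nM kinase turning over a good site once to ten times per second, exposed substrate would be converted within minutes. A tenfold slowdown from peptide association would barely show after an hour. That excess capacity could also modify the buried serine during transient exposure, so protection needs to be roughly a hundredfold or more to remain obvious. Stable burial can plausibly provide that, and an early sample would guard against saturation. ATP at a few hundred micromolar should cover the full-length protein's other sites, provided the reaction includes magnesium.

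Finally, phosphate can alter ionisation and nearby trypsin cleavage. That biases absolute occupancy, but should act similarly on the same fragment from each substrate, so I'd include missed-cleavage forms and compare phosphorylated fractions.

I expect plentiful phosphorylated counts for this serine from both peptides, with no reliable ranking between them, and few or none from full-length ameloblastin. The full-length protein should still yield the unphosphorylated fragment, and the blanks should show essentially only that form.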